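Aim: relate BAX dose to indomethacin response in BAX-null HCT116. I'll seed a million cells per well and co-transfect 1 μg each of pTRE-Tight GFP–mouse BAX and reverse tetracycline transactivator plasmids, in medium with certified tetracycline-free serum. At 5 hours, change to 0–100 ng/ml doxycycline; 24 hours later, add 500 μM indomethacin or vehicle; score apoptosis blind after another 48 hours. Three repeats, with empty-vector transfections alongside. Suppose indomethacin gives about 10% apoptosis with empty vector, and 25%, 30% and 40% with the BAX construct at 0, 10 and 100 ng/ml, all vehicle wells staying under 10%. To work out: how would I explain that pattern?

Vehicle wells stay under 10%, so BAX alone kills little and the extra death needs indomethacin. The telling point is zero doxycycline: 25% against 10% for empty vector, already half of the full 30-point rise.

Certified serum makes stray tetracycline unlikely. However, transient transfection delivers many unchromatinised plasmid copies per cell, each with some basal promoter activity, and the transactivator binds weakly even without doxycycline. On a null background, a little BAX could be enough to restore a response. Zero doxycycline therefore cannot be treated as zero BAX, and empty vector is the true baseline.

Doxycycline adds a further 5 and 15 points, with the ceiling probably limited by the fraction of cells transfected. Blot for GFP–BAX at each dose, including zero, and plot apoptosis against measured protein. A stable inducible clone should give a lower baseline.

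The likeliest explanation is that leaky BAX expression already partly restores indomethacin sensitivity without doxycycline, and induction raises it further in a dose-dependent way.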